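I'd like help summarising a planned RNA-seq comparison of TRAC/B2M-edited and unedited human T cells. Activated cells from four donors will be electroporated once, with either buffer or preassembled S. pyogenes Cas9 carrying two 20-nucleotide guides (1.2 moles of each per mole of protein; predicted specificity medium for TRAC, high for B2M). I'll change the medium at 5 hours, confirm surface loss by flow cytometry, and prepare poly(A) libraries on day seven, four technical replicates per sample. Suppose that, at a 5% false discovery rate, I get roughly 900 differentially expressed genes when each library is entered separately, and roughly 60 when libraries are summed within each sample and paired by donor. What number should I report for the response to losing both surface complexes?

The two counts differ because of what is treated as an independent observation. Four libraries from one sample measure preparation and sequencing noise, while the biological replication remains four donors. Entering them separately understates uncertainty, so the list of 900 does not have its nominal 5% false discovery rate. Summing libraries and pairing by donor tests whether changes recur between people.

The next question is what else differs between the arms. Activation, buffer, the electrical pulse and the medium change are shared, so their direct effects largely cancel. Cas9 and guide RNA are not shared. With 2.4 moles of total guide per mole of protein, some RNA enters uncomplexed and could induce interferon genes, especially if it was transcribed in vitro and retains a 5′ triphosphate. Cutting also provokes a p53 response. To dominate the list, however, these responses would have to persist for a week after a single delivery. The reagents are largely cleared and most breaks repaired within a few days, so a small residue is likelier, particularly with synthetic guides.

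Permanent changes will not fade in that way. The TRAC guide may cut elsewhere, and on-target cutting can cause chromosome loss in a minority of cells. Loss of one copy in, for illustration, a tenth of cells would lower the affected transcripts by only about 5%, which four donors would rarely resolve. A predicted specificity of medium is likewise not evidence of frequent disruption of an expressed gene. Poly(A) selection is shared, although reduced TRAC and B2M transcripts may simply reflect decay of the edited messages.

The number to report is roughly 60, worded as genes differentially expressed at a 5% false discovery rate between TRAC/B2M-edited and mock-electroporated T cells on day seven, in four paired donors. That wording matters because the comparison includes the editing itself. Assigning an individual gene specifically to surface loss would need independent guides or a neutral-locus cutting control.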